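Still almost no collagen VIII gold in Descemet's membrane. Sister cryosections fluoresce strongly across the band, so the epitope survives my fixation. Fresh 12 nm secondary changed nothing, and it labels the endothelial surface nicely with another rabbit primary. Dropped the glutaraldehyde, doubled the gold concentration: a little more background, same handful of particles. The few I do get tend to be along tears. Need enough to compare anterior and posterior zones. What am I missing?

My best bet is that the gold can't reach the epitope. Fluorescent antibodies can enter a thawed cryosection, whereas 12 nm gold stays largely on the surface of a matrix as dense as Descemet's. Labeling along tears fits that, and your endothelial control shows the conjugate works on an exposed target.

I'd try these in order:

1. Add an unconjugated bridging antibody, which may reach buried primaries and give the gold more numerous, accessible binding sites. After the primary, apply goat anti-rabbit IgG for two to three hours, starting at your fluorescent secondary's concentration. Wash, then apply 12 nm anti-goat gold at about 1:15 for two hours. Block with IgG-free BSA and no goat serum. The extra 10 to 15 nm won't matter for your zones.

2. Switch to a smaller probe. Use a 1.4 nm Nanogold Fab' or ultrasmall gold anti-rabbit at about 1:50 to 1:100 for two hours. Wash, postfix in 1% glutaraldehyde, rinse thoroughly in distilled water and silver enhance. Use nickel grids and test a few enhancement times, aiming for particles around 10 nm.

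3. Open the matrix if labeling is still sparse. Try a brief, mild pepsin digestion, starting around 0.1 mg/ml in 10 mM HCl for 1, 3 and 10 minutes. Check by fluorescence first, because pepsin can remove collagen VIII's noncollagenous ends, and your epitope may be there.

4. Fall back on fluorescence. Sections around 100 to 200 nm thick, imaged by confocal or STED, should separate anterior from posterior if your membrane is several microns thick.

A bridge may not help every target, so compare bridged and current labeling on sister grids, with no-primary and no-bridge controls. Give another grid the same primary incubation and a fluorescent secondary. Look for a jump in gold over intact matrix with clean controls. If the fluorescent grid is dark, look for a difference between your grid and coverslip protocols, such as the blocker or primary incubation.

For the comparison, exclude tears and count particles per square micron in both zones of the same section, with each animal or donor as a replicate. The zones are packed differently, so check that any gold gradient agrees with the fluorescence profile before calling it a difference in abundance.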